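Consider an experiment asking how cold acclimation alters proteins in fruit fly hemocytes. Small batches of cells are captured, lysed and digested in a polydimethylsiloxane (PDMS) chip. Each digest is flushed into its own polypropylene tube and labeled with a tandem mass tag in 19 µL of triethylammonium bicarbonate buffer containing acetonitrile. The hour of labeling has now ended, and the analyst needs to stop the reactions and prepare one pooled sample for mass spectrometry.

The choice of quencher depends on where quenching and acidification take place. When both happen inside PDMS, hydroxylamine followed by formic acid can generate bubbles and darken the channels, and an hour with Tris is used instead. In this experiment, however, the peptides left the chip before labeling. Neither reagent will touch the device, so the standard hydroxylamine quench is appropriate.

Add 1 µL of 5% hydroxylamine to each 19 µL reaction, giving 0.25%. Mix, spin briefly and leave for 15 minutes at room temperature. Liquid in a tube mixes within seconds, so there is no need for the longer incubation used in tiny chambers. Keep the samples apart until the quench is over, since active tag could otherwise label peptides from another batch.

Next, add 20 µL of 10% formic acid to each tube to reach 5%. Combine the samples and desalt on C18. Assess labeling in the ordinary way, by searching with the tag as a variable modification and counting the fully labeled matches, before comparing acclimated and control flies.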